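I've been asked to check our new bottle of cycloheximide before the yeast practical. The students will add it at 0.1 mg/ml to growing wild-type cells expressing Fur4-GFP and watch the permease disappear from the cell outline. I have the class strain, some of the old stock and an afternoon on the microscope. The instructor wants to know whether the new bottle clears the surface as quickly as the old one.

Fur4 and cycloheximide together make me pause, because this dose prevents detectable recycling of plasmid-expressed Fur4-GFP when starved *vps37Δ* cells get glucose back. If I had to measure that return, I would turn off the promoter and omit the drug.

But my job is to compare two bottles as triggers of clearance in one strain. I am drawing no conclusion about recycling, and whatever the drug does to trafficking is part of the response that the students are meant to see. The usual side-by-side time course answers the question directly.

I'll make sure that the stocks have the same concentration and solvent, then divide one growing culture among three tubes. One gets old stock, one gets new, and one gets solvent so that I can recognize fading unrelated to the drug. I'll photograph fresh fields at matching times with fixed exposure settings, and repeat with a second culture. If the outlines fade equally fast with both stocks, and faster than with solvent, I'll approve the new bottle.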